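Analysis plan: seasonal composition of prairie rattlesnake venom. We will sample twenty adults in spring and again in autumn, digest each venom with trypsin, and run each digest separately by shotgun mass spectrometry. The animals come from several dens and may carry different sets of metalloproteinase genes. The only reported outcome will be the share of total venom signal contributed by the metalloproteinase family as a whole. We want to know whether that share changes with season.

Ordinary family-level summing suits this outcome. Extra care would be needed if we were listing the members in each venom, because a snake lacking one metalloproteinase gene can still yield peptides assigned only to that member. For such a list, we would replace the two-peptide rule with a comparison of coverage and abundance of the same peptides across runs, or with intensity comparisons against known negatives within a tandem mass tag batch.

Our outcome, however, is the family total. In separate runs, the signal credited to a missing member is a trace, and none of our conclusions depends on which member receives it.

1. Search all runs with the same database and settings.
2. Sum the intensities of all metalloproteinase peptides, counting each once even if several members share it.
3. Divide by the summed intensity of all identified venom peptides in that run.
4. Subtract each animal's spring share from its autumn share.

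We will report the mean paired difference and its confidence interval, with no added testing for individual members.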